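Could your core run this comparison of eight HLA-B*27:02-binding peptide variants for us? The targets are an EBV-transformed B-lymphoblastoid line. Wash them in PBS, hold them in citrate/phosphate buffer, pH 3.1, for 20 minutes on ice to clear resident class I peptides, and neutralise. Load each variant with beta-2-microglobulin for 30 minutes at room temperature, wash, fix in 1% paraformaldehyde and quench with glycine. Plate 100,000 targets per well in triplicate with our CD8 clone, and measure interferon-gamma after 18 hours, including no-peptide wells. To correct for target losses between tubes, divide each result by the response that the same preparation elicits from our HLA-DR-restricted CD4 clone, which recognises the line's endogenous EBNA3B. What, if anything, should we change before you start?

The eight variants share a target line, a CD8 clone and a loading procedure, so the main comparison is straightforward. Acid releases class I peptides and beta-2-microglobulin, and supplying both afterwards should rebuild some complexes. Fixation then prevents fresh presentation, while glycine and washing should protect the T cells from residual fixative. The no-peptide wells will reveal any remaining background recognition.

Twenty minutes at pH 3.1 is a long exposure and may damage cells. However, the targets will be fixed anyway, and the treatment is shared by every variant, so that alone need not distort the ranking.

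The correction assumes that the CD4 response reflects only how many targets survive the washes. It also depends on how much EBNA3B peptide remains on HLA-DR. Class II complexes tolerate a brief acid rinse better than class I, but I would not assume they survive twenty minutes at this pH. If that peptide is lost, loading class I variants will not replace it. Half an hour at room temperature allows little fresh processing, and fixation stops any later recovery.

The denominator could therefore fall close to background, so that small differences in stripping or assay noise become large apparent differences between variants. Competition by the variants for DR seems a lesser concern during such short loading at neutral pH. Shortening the strip might preserve the CD4 signal, but interferon-gamma is not reliably proportional to target number, so the ratio would still be a poor correction. Fixed cells can simply be counted.

Before we start, I would drop the CD4 normalisation. We would strip one pooled batch, split it for loading, and count each tube after the final wash so that every well receives 100,000 intact targets. We would report CD8 interferon-gamma after subtracting the no-peptide value. My one preliminary check would be that stripped, fixed targets loaded with the clone's known peptide give a clear response. I am confident that counting is the better correction, although loss of the DR epitope remains a prediction for this clone.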